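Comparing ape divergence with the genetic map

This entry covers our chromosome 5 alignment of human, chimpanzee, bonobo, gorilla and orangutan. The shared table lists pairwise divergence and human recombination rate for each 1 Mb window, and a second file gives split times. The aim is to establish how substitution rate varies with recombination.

A quick whole-chromosome fit can give the interior the wrong sign, because the ends recombine heavily and diverge faster.

1. Plot divergence by position to confirm that the ends curve upward.
2. Compute divergence–recombination covariances for the whole chromosome and middle half, because trimming can reverse them.
3. Plot both against split time and report each. Negative, falling interior values indicate slower substitution at higher recombination, which suggests purifying selection without proving it.
4. Vary the cutoff and check other chromosomes, because labs' findings are mixed.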